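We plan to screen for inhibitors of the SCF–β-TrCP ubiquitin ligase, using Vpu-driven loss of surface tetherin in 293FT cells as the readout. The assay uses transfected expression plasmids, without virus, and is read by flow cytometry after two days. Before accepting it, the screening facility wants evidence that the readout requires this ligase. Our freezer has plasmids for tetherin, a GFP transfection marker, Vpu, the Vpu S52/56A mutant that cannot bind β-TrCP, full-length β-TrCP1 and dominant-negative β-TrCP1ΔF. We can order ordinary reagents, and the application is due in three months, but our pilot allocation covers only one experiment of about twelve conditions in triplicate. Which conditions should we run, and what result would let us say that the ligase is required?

The readout is surface tetherin, which Vpu can lower both through ubiquitination and by trapping it inside the cell. Only the first route needs the ligase, so I have to establish which dominates in these transfections.

The freezer suggests S52/56A and ΔF as easy tests. However, those serines also support clathrin adaptor recruitment, and ΔF could cover the same site when it binds. Both might restore tetherin without showing that ligase activity matters. Depletion avoids that ambiguity, provided I remove both β-TrCP1 and β-TrCP2, which can substitute for each other. Three months is ample for ordering siRNAs.

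Then there is the amount of Vpu. Very little gives no measurable window, while a large excess could trap tetherin regardless of the ligase. Since 293FT cells express plasmids strongly, a customary dose may already sit on that plateau. A second dose therefore deserves wells more than the mutant does.

Knockdown also takes time, so I would deliver siRNA a day before the plasmids. Variable transfection worries me less, given a common GFP gate, and effects on baseline tetherin can be handled by matched wells without Vpu. Rescue should address off-target effects, using a β-TrCP1 siRNA against an untranslated region absent from our plasmids.

I would run four backgrounds: control siRNA, double knockdown, knockdown plus full-length β-TrCP1, and knockdown plus ΔF. Each gets no Vpu, the planned dose or one fifth of it, with total DNA constant, making twelve conditions in triplicate. My one check would be confirming depletion of both paralogs in leftover cells. I would call the ligase required if knockdown removes most of the Vpu-dependent loss and full-length protein restores that loss while ΔF does not, and I would screen at the dose that passes. I am confident in that interpretation, but only moderately hopeful of passing, with better odds at the lower dose.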